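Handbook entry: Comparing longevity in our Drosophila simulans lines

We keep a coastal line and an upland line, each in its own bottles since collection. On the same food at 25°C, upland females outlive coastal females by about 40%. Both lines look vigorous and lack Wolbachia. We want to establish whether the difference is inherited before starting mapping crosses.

Separate bottles can harbor different unnoticed viruses. Feces-borne Nora virus could create this entire gap, although the evidence is limited and comes from D. melanogaster.

1. Screen both lines by RT-qPCR at three weeks or older, when titres are higher.
2. If either is positive, give both lines' embryos three minutes in 3% bleach and two one-minute distilled-water rinses to remove surface virus.
3. Let fresh food restore bacteria, because untested feces can reinfect.
4. Retest descendants and every aged cohort, since flipping can spread infection.
5. After two generations, remeasure lifespan, because only a persisting gap merits mapping.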